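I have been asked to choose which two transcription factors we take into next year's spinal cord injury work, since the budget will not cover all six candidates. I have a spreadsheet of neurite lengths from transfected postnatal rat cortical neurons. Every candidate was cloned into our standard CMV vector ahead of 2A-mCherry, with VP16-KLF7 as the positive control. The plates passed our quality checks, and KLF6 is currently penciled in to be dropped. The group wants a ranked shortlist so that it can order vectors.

The shortlist is only useful if these lengths reflect what each factor can do, and for KLF6 I doubt that they do. Expressed as KLF6-2A-mCherry, it can lose something like two thirds of its growth effect, enough to push a strong candidate off the list. Our positive control offers no protection, because VP16-KLF7 works in this design even though its relative may not. Fluorescence and a western would not establish full activity either.

Before ranking anything, I need a measurement with untagged KLF6.

1. I will clone the wildtype coding sequence into a CMV vector with its stop codon restored and no VP16 domain. EBFP in that backbone will be the control.
2. I will mark cells with a separate EGFP plasmid at one part to four parts test or control plasmid, holding total DNA constant. Cells that take up only the reporter should dilute the effect by under a tenth, which is a much smaller cost.
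3. I will use neurons from around postnatal day 7, when baseline growth is lower, and run the old KLF6 construct and the current leaders alongside.
4. After two to three days I will fix the cultures and check that green neurons stain strongly for KLF6, adjusting the ratio if they do not.
5. I will trace βIII-tubulin in at least 200 green neurons per condition and compare culture means from at least three litters.
6. I will calculate retained activity from mean lengths as (linked − control)/(untagged − control). We should order a linked KLF6 vector only if that value is near one.

I cannot simply multiply the old KLF6 effect by three, because the penalty is approximate, unexplained, and thinly documented. Nor can I assume that an IRES or a reversed order would fix it. Many proteins tolerate 2A, so validated constructs can stay, but any other apparent negative also deserves an untagged retest. I will tell the group to hold the order until I can rank those measurements.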